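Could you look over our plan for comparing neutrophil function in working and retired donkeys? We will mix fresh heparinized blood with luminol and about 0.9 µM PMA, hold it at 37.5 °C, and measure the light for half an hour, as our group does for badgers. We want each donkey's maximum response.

Extend the recording to at least 90 minutes, reading every 5 minutes. Under these conditions, horse blood peaks at around 50–60 minutes, whereas badger blood is reported to peak at 10–15. If donkeys resemble horses, half an hour will catch only the rise, making slow responders look weak. The horse timing rests on limited evidence and may not carry over, so run a few donkeys first and confirm that every curve turns downward. If a maximum falls among the last readings, lengthen the run before sampling the rest.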